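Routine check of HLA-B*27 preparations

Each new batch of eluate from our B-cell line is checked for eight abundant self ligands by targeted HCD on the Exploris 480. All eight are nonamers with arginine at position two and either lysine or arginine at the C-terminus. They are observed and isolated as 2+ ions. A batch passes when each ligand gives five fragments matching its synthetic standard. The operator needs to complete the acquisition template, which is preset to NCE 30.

1. Compare each precursor's charge with its number of Arg, Lys and His residues. When charge is the larger number, a loosely held proton can bring the best energy down to the mid-teens, even when five fragments are required. These ligands have two charges and at least two basic residues, so that concern does not apply.
2. Leave NCE at 30. Protons held by basic side chains need more energy to promote backbone cleavage, and the usual range of 26 to 30 is the right starting point.
3. Run the standards at that setting and save their spectra. Fragment ratios depend on energy, so references and samples must be acquired alike.
4. Select five fragments per ligand, each at least three residues long, and omit precursor-derived ions. Very short fragments and precursor peaks say little about identity.
5. Run a blank to exclude carryover, then run the batch and score it as usual. Individual tuning sometimes helps such ions, but a presence check on abundant ligands seldom needs the extra signal.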